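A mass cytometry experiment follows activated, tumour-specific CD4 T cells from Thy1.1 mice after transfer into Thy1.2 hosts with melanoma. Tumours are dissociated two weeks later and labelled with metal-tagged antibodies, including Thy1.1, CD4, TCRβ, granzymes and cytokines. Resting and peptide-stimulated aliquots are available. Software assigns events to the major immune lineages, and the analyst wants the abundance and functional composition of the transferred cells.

Every donor descendant inherits Thy1.1, whereas CD4 expression can be absent from many donors in tumour tissue. A lineage assignment requiring CD4 therefore acts as a filter, whatever the detector.

Let there be D donors, of which a fraction f lack CD4. The filter retains C = (1 − f)D, so D = C/(1 − f).

Let a readout have frequency p among retained cells and q among excluded cells. There are (1 − f)Dp + fDq positive cells, giving an overall frequency F = (1 − f)p + fq. Reporting p introduces an error of p − F = f(p − q).

CD4-negative donors tend to be more cytotoxic and less polyfunctional. For granzymes, q exceeds p and the answer is too low. For IFN-γ and TNF-α co-production, it is too high.

Neither f nor q can be learned from retained cells. Hence, select live, single Thy1.1+ events before assigning lineages, using tumours without transferred cells as background. Calculate totals there, then split by CD4, estimating f from resting aliquots because stimulation can lower CD4.

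The algebra is general, but the biological evidence covers one mouse specificity, so measure f in every tissue and at every time point.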